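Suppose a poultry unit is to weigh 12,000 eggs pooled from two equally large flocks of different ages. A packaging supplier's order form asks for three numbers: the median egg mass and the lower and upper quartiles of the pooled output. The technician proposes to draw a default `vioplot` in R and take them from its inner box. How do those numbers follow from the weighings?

Each egg comes from either flock with probability one half. If F₁(m) and F₂(m) are the fractions of each flock's eggs weighing at most m, the pooled fraction is

F(m) = [F₁(m) + F₂(m)] / 2.

The requested masses are those at which F reaches 0.25, 0.50 and 0.75. To estimate them, sort the 12,000 weights and read off the values near positions 3,000, 6,000 and 9,000. The inner box and its median marker come from this ordering, with no density curve involved.

Two pooled flocks do bring to mind a weakness of default `vioplot`: its outline has one bulge for equal Gaussian groups about 2.5 within-group standard deviations apart. Anyone counting peaks would need Hartigan's dip test and a second plot from `MDplot` or `geom_violin`.

The form, however, asks only for quantiles, and the derivation above holds however many peaks there are. Draw the plot as proposed, read the median marker and the two ends of the box, and send those three masses to the supplier.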